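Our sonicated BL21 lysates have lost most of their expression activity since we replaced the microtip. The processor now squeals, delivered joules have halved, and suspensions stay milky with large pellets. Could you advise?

The new microtip is most likely loose or badly seated. A poor joint squeals and transmits less energy, and the milky suspensions and large pellets show that most cells aren't breaking. Stop running it for now, as this can damage the converter.

Unplug the unit, remove the tip, clean both mating faces and the threads with alcohol, and let them dry. Check the stud for damage, then refit the tip with the proper wrenches to the manufacturer's torque. Hand tight isn't enough.

If it still squeals, check that the tip is the correct part for your processor and horn, and retune if your model requires it. Then inspect it for cracks or bending. The quickest way to isolate the fault is to run a known good tip in water and compare the watts with your old records at the same amplitude. If that tip works, return the new one. If both squeal, have the converter and horn serviced, and borrow a sonicator or French press meanwhile.

Once it sounds normal, test one aliquot of cells in ice water at your original joules, with the tip submerged and clear of the walls. The suspension should turn darker and more translucent, and lysate protein should return to its usual level. Don't compensate with higher amplitude, since microtips break above their rated limit.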